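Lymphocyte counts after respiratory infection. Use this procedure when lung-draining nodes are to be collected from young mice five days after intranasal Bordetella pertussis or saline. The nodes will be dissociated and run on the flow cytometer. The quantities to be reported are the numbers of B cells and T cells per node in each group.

Matched sections are needed when pertussis colonies are offered as proof of entry, because nodes can culture positive with bacteria visible only at their margins. Here only host cells are counted, so ordinary cytometry applies.

1. Dissociate each node completely, because cells left behind lower the totals.
2. Stain for viability, B220 and CD3 to exclude dead cells and distinguish the populations.
3. Add counting beads, because percentages alone do not give absolute numbers.
4. Gate live single cells to exclude clumps, and report B and T cells per node.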